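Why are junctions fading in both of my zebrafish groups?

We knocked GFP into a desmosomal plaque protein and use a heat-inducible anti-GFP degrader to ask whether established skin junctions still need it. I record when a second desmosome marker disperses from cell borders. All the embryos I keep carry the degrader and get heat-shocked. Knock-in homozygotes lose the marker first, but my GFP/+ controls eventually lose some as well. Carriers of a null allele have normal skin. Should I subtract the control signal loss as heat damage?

Your GFP/+ embryos built their desmosomes partly from protein that you then destroyed. Null carriers never have subunits pulled out of finished junctions, so their healthy skin does not predict what happens here. The fading may be a real partial phenotype, and subtracting it would discard part of your answer. With cohesin, that mistake can hide roughly half the effect.

Breed from a parent with a single copy of the degrader, and keep the embryos that do not inherit it. Heat-shock everything together after confirming that the junctions have formed. Compare dispersal times in GFP/GFP embryos with and without the degrader, using a Mann-Whitney test. Do the same for GFP/+ embryos, and present them as a second experimental condition.

To address your worry about damage, also heat-shock degrader carriers that have no knock-in. If they and the degrader-free embryos keep their junctions, neither heat nor the degrader alone explains the fading.

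Results across labs are inconsistent, and a rapidly exchanging protein might be protected by its untagged counterpart. Let these comparisons establish whether yours is, and how large any loss is.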